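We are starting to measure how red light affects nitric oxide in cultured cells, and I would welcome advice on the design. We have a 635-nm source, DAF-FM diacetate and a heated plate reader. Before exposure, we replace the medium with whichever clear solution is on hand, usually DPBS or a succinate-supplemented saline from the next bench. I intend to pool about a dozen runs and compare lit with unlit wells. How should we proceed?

Each reading reflects dye product accumulated inside cells whose metabolism depends on the solution around them. Their fuel therefore helps set both the baseline and the direction of the light response. Expect a modest rise with pyruvate, little or no change without substrate, and possibly a drop of about 20% with succinate. Pooling your two solutions could average no effect with a negative one and miss the increase entirely.

Standardize on DPBS plus 8 mM sodium pyruvate and 5 µM probe, at 37°C. Before the main runs, put pyruvate, unsupplemented and succinate wells on one plate, with foil-covered partners for each. Add scavenger and illuminated cell-free controls for specificity.

Follow fluorescence from the end of exposure for several hours. Work out 100 × (exposed − sham)/sham separately by solution and time, and show the raw readings too. Size the main experiment from the matching buffer, and never pool across fuels.

That pilot matters because support comes from just one cell line, probe and wavelength. Different routes of electron entry into respiration might explain the pattern, but this is unproven.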